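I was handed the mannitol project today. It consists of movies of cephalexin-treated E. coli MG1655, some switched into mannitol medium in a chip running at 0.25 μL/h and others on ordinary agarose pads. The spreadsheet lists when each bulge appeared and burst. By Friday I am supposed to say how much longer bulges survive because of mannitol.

My first instinct is to subtract the pad median from the chip median. But that includes whatever perfusion does. Even this trickle could detach bulges, leaving them intact and no longer growing toward rupture.

I need a mannitol-free run with the same chip, rate, cephalexin and switch as my baseline. I'll also rewatch the movies for gaps or independent motion and enter detachment as a competing outcome. Just deleting those rows would disproportionately remove long survivors. Friday's figure will compare the two perfused groups, showing detached fractions and lifetimes with and without detached bulges.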